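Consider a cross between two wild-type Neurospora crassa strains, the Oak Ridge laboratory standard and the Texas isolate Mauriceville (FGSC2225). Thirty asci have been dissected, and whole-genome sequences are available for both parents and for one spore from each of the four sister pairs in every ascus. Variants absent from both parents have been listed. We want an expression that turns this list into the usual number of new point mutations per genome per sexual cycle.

Start with timing. Most of these mutations come from repeat-induced point mutation (RIP), which acts while the parental nuclei are still separate. A change fixed in one nucleus is replicated before meiosis and reaches two of the four products. Hence each 2:2 mutation counts once per ascus, and its flanking polymorphisms identify its parent. Rare 3:1 mutations do not fit this route and are reported apart.

Next, allow for detection, which is harder in repeats. Partition the genome into duplicates (self-alignments above 65% identity over at least 100 bp), their 400 bp flanks, and the rest. Let n(p,c) be parent p's count in class c, and f(c) the fraction of simulated mutations recovered there. With 30 asci,

r(p) = [sum over c of n(p,c)/f(c)] / 30.

Pooling the parents yields [r(Oak Ridge) + r(Mauriceville)]/2, which estimates the proficient rate only if both perform RIP. Wild-type status does not guarantee that. Mauriceville is a natural rid mutant, and a proficient partner does not rescue it. Expect a few mutations in its genome against upwards of a hundred in a proficient one. Its term nearly vanishes, leaving about r(Oak Ridge)/2, even though the cross as a whole shows abundant RIP.

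The required estimate is therefore r(Oak Ridge) itself, with r(Mauriceville) stated separately. By inference, any duplication meant to undergo RIP also belongs in the proficient parent.

Verify the premise for each parent by reading its rid sequence, making a pilot cross if its activity is unknown, and inspecting its mutations. With active RIP, roughly nine tenths lie in duplicates, mostly as C-to-T or G-to-A changes clustered on one strand. That concentration also means coding mutations must be counted directly, because scaling by coding fraction exaggerates them about tenfold.

Mauriceville's deficiency rests on limited evidence and may be partial, so calculate its term without assuming zero. Proficient strains also differ widely, so a typical rate requires several crosses.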